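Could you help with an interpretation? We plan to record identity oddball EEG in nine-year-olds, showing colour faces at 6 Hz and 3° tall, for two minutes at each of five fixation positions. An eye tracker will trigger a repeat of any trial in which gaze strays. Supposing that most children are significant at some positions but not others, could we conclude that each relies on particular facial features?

Wandering eyes are the obvious objection with children, but your tracker takes care of that. What concerns me is that you would be interpreting a pattern of passes and failures obtained with a barely adequate stimulus. Whenever a signal sits near its detection threshold, noise decides which tests succeed, and each participant acquires what looks like a personal profile.

Your small faces could put the identity response in just that range, possibly because their details are hard to extract at a glance. You might then credit children with preferences that would change on another day.

So the conclusion would not follow. In young adults, 3° faces give mixed significance in about three quarters of people at your recording length, and only about one in seven passes everywhere. Adult detection levels off near 6.7°. For children this is only a suspicion, so pilot 3°, 6.7° and 8.5°, recording each twice. If size is responsible, the patchiness should recede with larger faces.

Compare positions only at a size where most children are significant throughout, and expect to need at least 6.7°. Then flag a preference when its baseline-corrected amplitude exceeds that child's median by 2.5 scaled median absolute deviations, and accept it only if it returns in the second recording.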